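Dear student,

A hasty reader of mouse colon data would take every cell passing the standard surface-marker rule for a dendritic cell, one of the immune system's sentinels. Yet certain macrophages pass too. They swell the count, and their behaviour gets written into the description of dendritic cells.

Pharmacologists meet something similar with two sensors regarded as specific for the signalling protein Gs. These also respond when its relatives, Gq/11, are activated, especially early in the response. Blocking the relatives reveals how much belongs to Gs. In each case, one name covers two contributors. Now to your plan.

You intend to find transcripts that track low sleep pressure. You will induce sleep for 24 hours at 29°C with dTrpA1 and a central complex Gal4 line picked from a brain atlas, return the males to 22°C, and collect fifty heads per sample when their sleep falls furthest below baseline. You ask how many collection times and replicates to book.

Your schedule assumes that everything a selective tool produces comes from its advertised target. But tools vetted in one place often catch other populations elsewhere, and different parts of a response can then have different owners. Your atlas says nothing of the ventral nerve cord, where cells could slip in as the macrophages do. If they cause the dip, you would be timing collections by it and labelling transcripts "low pressure" without grounds. Replicates would only sharpen that mistake.

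For one driver, sleep induction survives without cord expression but the later dip doesn't, so the dip probably arises there. Yours may differ. Before booking, run it with and without tsh-Gal80, your equivalent of the blocking drug, alongside parental controls. Use GFP to verify that the cord goes dark and your brain cells don't. Test whether Gal80 changes induction and, separately, recovery. If only the dip goes, abandon it as your clock. If both survive, homeostasis remains possible, and you can schedule from the Gal80 flies.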